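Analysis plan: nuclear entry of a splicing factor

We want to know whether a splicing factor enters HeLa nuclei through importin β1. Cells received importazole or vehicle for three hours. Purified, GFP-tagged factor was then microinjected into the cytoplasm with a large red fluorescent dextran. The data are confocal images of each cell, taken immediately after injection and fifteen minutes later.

The natural first step is to compare nuclear accumulation between treatments, and that will be our analysis. It can mislead when cells make the cargo from a transiently transfected plasmid, because importazole may lower its abundance within hours and dim both compartments. That effect varies between labs, so such experiments need whole-lysate checks and a non-nuclear control with the same tag. Our cargo is delivered ready-made after the pretreatment, and its supply owes nothing to cellular expression. No expression control is needed.

We will exclude cells with nuclear dextran, which indicates a misplaced injection or damaged envelope. After subtracting background, we will divide mean nuclear GFP intensity by mean cytoplasmic intensity at fifteen minutes, using the first image to confirm comparable loading.

Ratios will be averaged by treatment within each independent experiment, and we will report the paired difference with its confidence interval. Reproducibly lower nuclear accumulation, with cargo remaining in the cytoplasm, will be read as support for importin β1 dependence.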